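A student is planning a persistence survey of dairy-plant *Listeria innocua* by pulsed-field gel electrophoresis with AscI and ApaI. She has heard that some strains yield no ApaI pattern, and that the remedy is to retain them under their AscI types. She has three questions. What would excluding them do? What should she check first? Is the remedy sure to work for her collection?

**What would exclusion do?** It would understate persistence, because these strains include abundant types that recur for years.

**What comes first?** She should digest fresh plugs with each enzyme beside a control that ApaI cuts. A strain trait is the leading explanation, but if everything now cuts, she should use both enzymes.

**Is success certain?** No, although the remedy does retain isolates that exclusion loses. If only the suspects fail ApaI again, she should try it first, typing by AscI and recording "ApaI non-typeable" without treating that label as evidence of identity.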